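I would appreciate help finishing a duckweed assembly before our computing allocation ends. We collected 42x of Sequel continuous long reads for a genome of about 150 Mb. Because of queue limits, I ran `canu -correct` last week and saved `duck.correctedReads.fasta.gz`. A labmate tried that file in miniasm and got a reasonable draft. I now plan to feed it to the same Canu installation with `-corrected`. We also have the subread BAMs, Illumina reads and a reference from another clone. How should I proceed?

A file like yours is produced when Canu overlaps noisy subreads and replaces each selected read with a consensus of the reads covering it. A default run writes that same file and passes it on to trimming and assembly.

Entering Canu with `-corrected` can go badly when a different program, such as CONSENT, did the correcting. Large genomes can then come out fragmented and incomplete, even if miniasm copes with the reads. Yours came from `canu -correct`, so you are simply running the standard pipeline in stages. Starting over would spend your allocation repeating finished work.

1. Confirm in the log that correction completed, and check the retained coverage in the report. Some reduction is normal.

2. Trim the reads with `canu -trim -p duck -d trim genomeSize=150m -corrected -pacbio duck.correctedReads.fasta.gz`. This removes poorly supported ends and suspect joins within reads.

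3. Assemble with `canu -p duck -d asm genomeSize=150m -trimmed -corrected -pacbio trim/duck.trimmedReads.fasta.gz`. Leave the error thresholds at their defaults, which are intended for these reads.

4. Align the original subreads to the contigs and polish with a PacBio consensus tool. Follow with the Illumina reads to fix remaining small insertions and deletions.

5. Screen for bacterial and organelle contigs. Then see how closely the nuclear total, and the portion in contigs over 50 kb, match 150 Mb.

6. Use QUAST with your reference to obtain NGA50 and misassemblies, remembering that some apparent errors may be real differences between clones. Estimate base accuracy from the Illumina data and check gene completeness.

7. If you want miniasm as a contender, polish your labmate's draft and also a draft made from raw reads, since either may be more contiguous. Apply the same checks and keep the best assembly.

You can submit the trimming job today.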